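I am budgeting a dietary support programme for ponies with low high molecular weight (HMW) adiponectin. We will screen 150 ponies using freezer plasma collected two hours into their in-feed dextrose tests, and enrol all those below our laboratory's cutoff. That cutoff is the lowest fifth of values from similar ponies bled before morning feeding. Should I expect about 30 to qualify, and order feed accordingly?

Your plasma was collected after the test meal, while your cutoff describes resting ponies. Expect fewer than 30 to qualify, with some truly low ponies missed. In horses and ponies together, median HMW adiponectin runs roughly 20–50% higher at that point in the test. Scaling the cutoff will not identify the right animals, because the rise varies and about a third have none. Screen stored pre-meal plasma if there is any. Otherwise, rebleed at rest after three hours off hay and concentrates, and order feed from that count.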